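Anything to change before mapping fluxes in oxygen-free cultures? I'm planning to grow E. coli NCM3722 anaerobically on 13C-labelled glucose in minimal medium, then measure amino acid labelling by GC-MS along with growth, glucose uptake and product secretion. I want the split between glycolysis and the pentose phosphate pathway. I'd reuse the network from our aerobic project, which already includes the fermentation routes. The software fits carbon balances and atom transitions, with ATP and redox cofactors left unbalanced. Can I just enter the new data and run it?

Yes, go ahead with the usual analysis.

The thing that can go wrong when reusing an aerobic model is its ATP maintenance. In flux balance work on NCM3722 derivatives with iML1515, that fitted demand reaches about 70 mmol/gDW/h in fast aerobic growth, compared with a fairly steady 20 anaerobically. Labs don't all get the same result, so people doing those calculations should check whether their aerobic values predict anaerobic glucose uptake, and refit slope and intercept if not.

That problem needs an ATP balance, which forces the model to ferment enough sugar to pay the maintenance bill. Your software imposes none. Your fluxes are determined by labelling and measured exchange rates, so no maintenance value enters the answer, whatever causes the aerobic–anaerobic gap.

The normal procedure applies:

1. Choose a tracer that resolves your branch point, such as [1,2-13C]glucose. Grow the cells from a small inoculum for enough generations that unlabelled biomass is negligible.
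2. Sample during steady exponential growth. Calculate growth rate, glucose uptake and the secretion rates of acetate, ethanol, formate, succinate and lactate.
3. Check that the carbon balance closes reasonably, allowing for biomass and carbon dioxide.
4. Hydrolyse the cell protein, derivatise the amino acids and measure their mass isotopomer distributions. Correct for natural isotope abundance.
5. Enter the labelling data and rates with their errors, replacing all the aerobic measurements. Make sure that the fermentation routes are free to carry flux.
6. Minimise the variance-weighted squared differences between simulated and measured values, starting from several initial guesses.
7. Assess the goodness of fit and calculate confidence intervals for the fluxes leaving glucose 6-phosphate.

Then divide the oxidative pentose phosphate flux and the net phosphoglucose isomerase flux by glucose uptake, and report those fractions with their intervals as your split.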